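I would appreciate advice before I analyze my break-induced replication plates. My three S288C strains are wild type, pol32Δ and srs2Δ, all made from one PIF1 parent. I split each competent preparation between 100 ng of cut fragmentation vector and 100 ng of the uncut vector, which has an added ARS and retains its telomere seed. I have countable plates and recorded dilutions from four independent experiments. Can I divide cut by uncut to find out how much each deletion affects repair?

Yes, you can. A circle carrying a telomere seed becomes a doubtful control in pif1-m2 cells, which lack most nuclear Pif1 and can give no transformants with it. Your strains all have normal PIF1, and this kind of circle works in wild type, pol32 and srs2. Your existing plates are the ones to use.

First, look over the raw circle counts for each strain, as you would in any transformation, to catch a bad competent preparation. Next, divide every count by the fraction of the transformation that you plated. For each preparation, divide the corrected cut-vector count by the corrected uncut-vector count. This gives the repair efficiency with differences in competence removed.

Then divide each mutant's efficiency by the wild-type efficiency from the same experiment. Report the four relative values for each deletion, along with their mean and spread. A value consistently below one indicates reduced break-induced replication. Since the same circle was used throughout, all three strains are on one scale, and no further transformations are needed.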